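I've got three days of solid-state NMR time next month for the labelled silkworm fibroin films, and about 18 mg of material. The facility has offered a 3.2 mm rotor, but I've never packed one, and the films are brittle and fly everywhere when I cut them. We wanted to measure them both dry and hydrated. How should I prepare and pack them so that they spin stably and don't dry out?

Your 18 mg should suit a 3.2 mm rotor. Practise with unlabelled film, and run dry first, since water can irreversibly induce beta-sheet.

1. Cut the film into roughly 1 mm flakes inside a clear bag, using an antistatic gun. Avoid hard grinding, which can alter structure.
2. Dry over desiccant overnight and weigh the empty rotor.
3. Funnel in small portions, tamping evenly. Centre the sample with spacers, cap and reweigh.
4. Have staff check the cap and increase spinning gradually to 10 to 15 kHz.
5. Afterwards, add about 0.3 to 0.5 mg water per mg of film, seal with silicone discs or a sealing cap, and equilibrate overnight.

Cool to offset spinning and decoupling heat, and reweigh afterwards to detect leaks. Compare short CP spectra throughout to catch structural changes.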